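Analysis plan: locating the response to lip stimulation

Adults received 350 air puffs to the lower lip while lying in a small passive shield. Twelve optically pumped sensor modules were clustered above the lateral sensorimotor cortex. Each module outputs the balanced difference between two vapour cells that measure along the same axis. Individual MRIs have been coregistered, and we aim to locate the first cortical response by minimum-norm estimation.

We will filter, reject bad channels, epoch and invert as usual, using a lead field that models both cells. Clustered magnetometers in a passive shield can carry so much uniform interference that homogeneous field correction improves signal-to-noise ratio even while halving amplitudes. Our modules, however, are gradiometers, so a uniform field already cancels within each channel. Projecting out three further dimensions would sacrifice brain signal to remove something the hardware has rejected. We will therefore omit that correction and check the resulting locations against the array's sensitivity map.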